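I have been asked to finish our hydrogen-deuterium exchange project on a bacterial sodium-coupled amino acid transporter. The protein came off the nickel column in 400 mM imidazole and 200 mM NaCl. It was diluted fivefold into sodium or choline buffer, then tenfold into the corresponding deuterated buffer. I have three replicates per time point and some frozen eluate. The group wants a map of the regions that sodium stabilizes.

First I need to know what was really in the tubes. Dividing by the cumulative dilutions, 5 and 50, gives 80 mM imidazole during equilibration and 8 mM during labeling. The choline samples also held 40 mM and then 4 mM sodium, so they were never sodium-free.

Both arms received the same imidazole, but subtraction removes its effect only if both states react alike. The serotonin transporter shows why I cannot assume that: imidazole can raise its exchange in potassium, around helices 10 and 12 for instance, while barely touching it in sodium. If my choline state is similarly sensitive, I would overstate stabilization by sodium, and every replicate would agree. That precedent is a single protein in detergent, with no known mechanism or safe level, so I must measure mine.

I will run the eluate through size exclusion into each target buffer, holding detergent and lipids constant, and confirm that both preparations can still bind substrate. Then I will label four sets: sodium and choline, each with and without imidazole. The add-back must reproduce 80 mM followed by 8 mM, at matched pH.

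For every peptide and time, I will take ΔD as uptake in choline minus uptake in sodium. My bias estimate is ΔD with imidazole minus ΔD without it. With independent samples, its standard error is √Σ(s²/n) over the four sets, where s is each standard deviation and n its replicate count. I will judge against that error and look for agreement at consecutive times. The usual two-state cutoff of 0.3–0.5 deuterons is only a rough guide.

Only differences that persist in clean protein go on the map. Any that disappear and come back with add-back depend on imidazole. Meanwhile, I will give the group the uptake changes and residual concentrations, with the cause marked as unresolved.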